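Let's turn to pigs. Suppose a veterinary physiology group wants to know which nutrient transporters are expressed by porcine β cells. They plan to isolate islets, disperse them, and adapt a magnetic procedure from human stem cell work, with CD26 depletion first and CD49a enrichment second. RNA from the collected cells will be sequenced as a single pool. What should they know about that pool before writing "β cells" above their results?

They should know how many δ cells it contains, and they find out by staining for insulin and somatostatin.

Here is why. With one human embryonic stem cell line and differentiation protocol, δ cells come along with β cells in this procedure. They can amount to something like a sixth of the collected cells. They make somatostatin and no insulin, so if you stain for insulin with glucagon, or with the enterochromaffin marker SLC18A1, you cannot tell what they are. Once you lyse the sample, their RNA gets read as β-cell RNA.

That human system is where the effect is established, and results are not uniform across labs. Our pig researchers therefore cannot borrow the figure, and they cannot assume zero either.

First, they save some dispersed cells before the magnet and some collected cells afterwards. Second, they stain both for the two hormones, using antibodies that recognize the pig forms, and add a nuclear dye. A control gets no primary antibodies. Third, they examine several hundred nuclei per sample and divide the number of somatostatin-only cells by the total. They slow down at clumps, because a δ cell pressed against a β cell can look like one cell making both hormones.

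Now they read the result. If somatostatin appears nowhere, they verify the stain, for instance on a pancreas section. If δ cells are obvious beforehand and rare afterwards, they can keep their ordinary panel, checking again when the procedure changes.

And if enough δ cells remain to affect the sequencing? Then they publish that proportion and write "β-enriched" above the results. They also co-stain each important transporter with insulin and with somatostatin, since a clear signal in β cells and next to none in δ cells weighs against a δ origin. They assign the transporter only after seeing where it is.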